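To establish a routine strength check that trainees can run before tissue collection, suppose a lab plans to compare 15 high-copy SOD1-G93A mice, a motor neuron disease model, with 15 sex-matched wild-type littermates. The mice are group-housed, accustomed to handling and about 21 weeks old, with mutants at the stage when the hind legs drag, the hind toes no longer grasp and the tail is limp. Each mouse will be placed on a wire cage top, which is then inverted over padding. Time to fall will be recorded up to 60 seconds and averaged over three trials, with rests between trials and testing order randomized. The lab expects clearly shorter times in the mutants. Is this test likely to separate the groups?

Hanging from an inverted cage top requires a mouse to support its weight by gripping, normally with all four feet. These mutants have dragging hind legs and toes that no longer grasp, so I need to consider whether they could stay up some other way.

They might hook a hind foot or wrap the tail around a bar, but legs that drag are unlikely to be lifted and held on the wire, and a limp tail offers no support. That leaves the forelimbs, which are affected later in this model. Some mutants may hang briefly by them, helped by their lower body weight. However, losing perhaps a fifth of their weight cannot offset losing two of four gripping limbs, and by this stage I expect forelimb weakness too. Falls within seconds seem much more likely than hangs near a minute.

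Could the controls also score poorly? Healthy 21-week-old mice can generally hang for most or all of 60 seconds. A heavy male or a mouse that lets go deliberately may give a short trial, but sex matching, familiarity with handling and averaging three trials limit that noise. Rests and randomized order deal with fatigue and timing. Trainees will recognize the mutants, but a second of stopwatch bias is trivial against an expected gap of tens of seconds.

Scores will probably bunch near the ceiling in controls and near the floor in mutants. That would hamper grading of severity, but it does no harm to separating the groups, and 15 per group is ample for such a gap.

The remaining issue is welfare. These mutants are close to the usual humane endpoint and can decline within days, so even with padding I would confirm on the day that each can right itself and has not reached the lab's endpoint.

I expect clearly shorter times in the mutants, and I would run the test as planned.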